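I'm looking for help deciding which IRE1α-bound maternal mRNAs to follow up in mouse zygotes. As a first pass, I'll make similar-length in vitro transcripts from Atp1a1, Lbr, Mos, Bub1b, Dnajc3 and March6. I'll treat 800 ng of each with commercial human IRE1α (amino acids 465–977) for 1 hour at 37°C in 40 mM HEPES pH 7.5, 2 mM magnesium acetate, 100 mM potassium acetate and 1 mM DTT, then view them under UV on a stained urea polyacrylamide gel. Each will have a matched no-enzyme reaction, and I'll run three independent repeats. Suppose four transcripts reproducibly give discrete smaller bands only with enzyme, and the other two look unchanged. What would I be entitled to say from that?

Let's start with what is in the tube. We have the cytosolic kinase and RNase portion of IRE1α, naked RNA and a mild buffer. The matched no-enzyme lanes account for breakdown during incubation and for short transcription products, and the denaturing gel makes alternative folds an unlikely source of new bands. So something in the enzyme preparation is cutting four RNAs at preferred positions.

Could it just cut any long RNA, through excess IRE1α or a contaminating nuclease? If so, we would expect smearing or loss of full-length material across all six. Instead, we have reproducible discrete products and two similar-length RNAs that survive the same treatment. Those two act as internal specificity controls. A contaminant would have to be selective enough to spare hundreds of positions in each, which is possible but much less likely than cleavage by the known site-selective RNase we added. A lane with the inhibitor 4µ8C, or an RNase-dead K907A protein, would settle the attribution during follow-up.

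Then we ask how far the result travels. We are using a soluble human fragment on unprotected RNA, whereas the zygote has membrane-bound mouse enzyme and messages covered in proteins. The RNase domain is well conserved, so species is a small concern. Access and folding could matter more, but they limit what we claim about embryos without undermining the screen. Likewise, a stained gel could miss weak cleavage or a cut very near an end.

We can therefore say that four transcripts are selectively cleaved by recombinant IRE1α in vitro, consistent with being direct substrates, while the other two show no detectable cleavage under these conditions. Those four are the right ones to pursue. We would map the cuts, look for CUGCAG-like sequences in hairpin loops and mutate them, then ask whether the messages persist in zygotes when IRE1α RNase activity is blocked.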